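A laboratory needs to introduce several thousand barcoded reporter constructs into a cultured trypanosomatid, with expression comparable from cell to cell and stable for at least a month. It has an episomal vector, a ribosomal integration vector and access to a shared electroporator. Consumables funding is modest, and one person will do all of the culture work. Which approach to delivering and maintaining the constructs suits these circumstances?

Use the ribosomal integration vector. It gives stable, much more uniform expression, whereas episomes vary in copy number and are lost without selection.

1. Pilot with 100 million cells and 10 µg of linearized library per cuvette, ideally cutting the target with Cas12a or Cas9. Plate dilutions to count independent transformants, since yields vary by species.
2. Pool enough transfections for 50 to 100 transformants per construct. If the machine is a Nucleofector 2b, budget for Lonza's Basic Parasite kit. In Leishmania it can yield roughly 20 times more than homemade Tb-BSF buffer, so with cutting, a few cuvettes may do. Batching suits a shared machine.
3. Select in bulk, freeze early, and passage at least 1,000 cells per construct, which one person can manage in a few flasks.
4. Sequence barcodes at the start and end to measure drift.

Ribosomal repeats can differ in expression, so average several barcodes per construct. If yields are too low, split the library. Choose episomes only if coverage matters more than uniformity.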